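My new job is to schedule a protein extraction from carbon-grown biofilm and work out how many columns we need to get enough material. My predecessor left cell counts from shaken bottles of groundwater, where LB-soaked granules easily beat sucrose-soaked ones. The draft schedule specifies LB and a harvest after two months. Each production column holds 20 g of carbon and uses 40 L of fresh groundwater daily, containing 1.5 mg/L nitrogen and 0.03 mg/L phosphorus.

Scaling up the bottle winner is customary, but those counts reflect a mineral shortage that flow relieves. Calculating concentration × flow × time ÷ dry mass, I get 24 mg nitrogen and 0.48 mg phosphorus per gram in eight days. That covers the roughly 1.2 and 0.26 mg needed for 24 mg of adsorbed sucrose, which could yield several times more cells than LB. I'll plan on sucrose and extraction near day eight, since the gain disappears by two months. That expectation rests on one groundwater, so a flowing pilot of both preloads will set my column number.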